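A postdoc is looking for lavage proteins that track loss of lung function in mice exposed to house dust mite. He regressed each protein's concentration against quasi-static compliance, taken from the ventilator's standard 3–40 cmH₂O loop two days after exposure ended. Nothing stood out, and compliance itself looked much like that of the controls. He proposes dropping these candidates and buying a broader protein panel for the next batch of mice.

The candidates have not yet had a fair test, because the outcome in these regressions carries very little of the disease signal. A partial loop typically registers a loss of around 6% in lungs that would show around 35% if inflated from a gas-free state. Its similarity across groups does not mean that compliance is normal, and more proteins will not repair that weakness.

Keep the panel and change the measurement in the next batch. As the final, terminal maneuver under deep anesthesia, degas the lungs with about five minutes of pure oxygen followed by five minutes of airway occlusion. Raise pressure gradually to 40 cmH₂O and lower it to −10 cmH₂O. Fit volume against pressure over a fixed deflation window near 3–7 cmH₂O, reject leaky traces, and collect lavage afterward. Use that slope in the regressions. The old values cannot be rescaled to supply it.

Evidence beyond female BALB/c mice is lacking, so first confirm that the slope separates exposed animals from controls. Any protein that tracks it may be marking airspace fluid rather than remodeling.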